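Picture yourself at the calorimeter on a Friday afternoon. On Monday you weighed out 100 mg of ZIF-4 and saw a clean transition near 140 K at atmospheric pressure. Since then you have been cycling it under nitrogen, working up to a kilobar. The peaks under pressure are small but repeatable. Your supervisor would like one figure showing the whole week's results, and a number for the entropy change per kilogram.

Most of us would divide by 100 mg and start the curve at Monday's point. But you no longer have Monday's material. Nitrogen gets into this framework, and a matter of hours is enough to alter it, even though you never approached the published conditions for amorphization or recrystallization. Be prepared for a transition tens of kelvin higher after venting, and for something like half the mass to do nothing. Part has become a dense polymorph, and part is probably jammed with gas.

So before drawing anything, measure that powder again at atmospheric pressure, sweeping far enough to catch a feeble, relocated peak. That point belongs on your figure, though you should leave it out of the slope fit, since some gas probably escaped.

Next, take quantitative diffraction patterns on the warm and cold sides. Start from one, subtract the dense fraction of the total mass, and subtract the fraction that fails to transform. Divide your entropy change by what remains, and hand your supervisor both numbers. Don't expect the correction to recover Monday's value, because the surviving crystals have changed too. Would another gas do this? We can't assume so, and timed exposures are how you would find out.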